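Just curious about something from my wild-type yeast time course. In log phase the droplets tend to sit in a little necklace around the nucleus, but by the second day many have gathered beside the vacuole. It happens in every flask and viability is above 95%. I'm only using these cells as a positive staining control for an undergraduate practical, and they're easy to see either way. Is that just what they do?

Yes, that's just what they do. Droplets form from the ER, and in yeast the nuclear envelope makes up a good part of it, hence the necklace in log phase. As glucose runs out, the junction between nucleus and vacuole expands and droplets cluster around it. Later in stationary phase they spread over the vacuole surface, and some are taken inside and digested by lipophagy.

Either stage makes a good positive control:

- Day-two cells usually have larger, brighter droplets and are more forgiving about timing, so I'd use those for beginners.
- Log-phase cells are better if students need to count droplets, since they tend to be less clumped.

Grow the class culture for the same time as the one in your handout picture, so that students see what they expect.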